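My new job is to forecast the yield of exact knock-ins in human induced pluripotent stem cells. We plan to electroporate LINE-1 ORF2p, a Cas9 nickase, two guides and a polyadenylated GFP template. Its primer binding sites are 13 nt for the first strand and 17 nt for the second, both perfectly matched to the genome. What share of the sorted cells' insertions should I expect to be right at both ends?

I nearly wrote "almost all", but that assumes a perfect match is the only place synthesis can begin. If a polymerase has its own binding preference and tolerates bad pairing, a worse match in a favoured spot can compete.

ORF2p's favoured spot is poly(A). The genomic flap apparently primes there sometimes, even without being T-rich, which leaves extra template sequence at the first-strand junction. GFP survives this, so counting green cells would inflate my forecast.

The numbers have to come from experience, and the little there is concerns HEK293T cells. There, these lengths can give about 50% clean reads at the first-strand end and over 95% at the second. I'll budget for about half, marked as a guess for stem cells.

I'll also request a template with both sites near 30 nt, which in HEK293T gives roughly 80% without much change in efficiency. I won't go to 50 nt, where efficiency falls. A pilot with each design, sequencing the two junctions separately and keeping oversized and undersized products, should give me a forecast for our own cells.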